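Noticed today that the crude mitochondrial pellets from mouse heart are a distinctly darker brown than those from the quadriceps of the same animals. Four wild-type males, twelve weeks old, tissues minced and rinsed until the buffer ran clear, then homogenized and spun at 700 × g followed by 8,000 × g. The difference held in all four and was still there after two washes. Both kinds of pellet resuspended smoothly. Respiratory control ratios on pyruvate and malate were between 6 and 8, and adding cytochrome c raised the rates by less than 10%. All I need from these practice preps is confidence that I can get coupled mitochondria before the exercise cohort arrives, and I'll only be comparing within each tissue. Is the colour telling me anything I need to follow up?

No, that colour difference is expected. Heart mitochondria are rich in cytochromes, and crude heart pellets contain proportionally more mitochondria, whereas quadriceps pellets carry more pale material such as myofibrillar fragments and sarcoplasmic reticulum. Persistence through two washes fits that, since soluble myoglobin and haemoglobin would largely wash away.

Your respiration data answer the question you care about. Control ratios of 6 to 8 on pyruvate and malate show good coupling, and a cytochrome c response below 10% indicates largely intact outer membranes. Getting that across four animals means you're ready for the cohort.

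Keep the protocol as it is, and process exercised and sedentary animals together each day, alternating their order so that time on ice doesn't favour either group.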